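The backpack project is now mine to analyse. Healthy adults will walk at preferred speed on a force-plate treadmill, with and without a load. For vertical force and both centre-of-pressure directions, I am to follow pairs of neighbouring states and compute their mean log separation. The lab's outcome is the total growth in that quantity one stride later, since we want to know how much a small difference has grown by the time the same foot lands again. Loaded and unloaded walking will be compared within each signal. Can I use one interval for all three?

A shared interval would worry me if I wanted the slope of each rapid rise. In data like ours, that rise lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side centre of pressure and longer fore-aft. I would then plot the curves before choosing windows.

Our question, though, concerns a fixed time. Growth after one stride is well defined wherever the curve bends, and each signal is compared only with itself. I will subtract the starting log separation from its value at one stride, for all three signals.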